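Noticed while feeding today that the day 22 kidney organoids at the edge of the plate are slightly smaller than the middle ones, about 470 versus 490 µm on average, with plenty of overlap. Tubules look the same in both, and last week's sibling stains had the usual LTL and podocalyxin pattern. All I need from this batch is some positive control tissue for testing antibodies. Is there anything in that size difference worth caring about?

No, carry on and use them. A 20 µm difference is about 4% in diameter, and with overlapping sizes, similar tubules and the expected staining in their siblings, it has no bearing on their value as positive controls. It could be chance or a mild edge effect from evaporation, and neither needs investigating for this purpose.

I'd pool the edge and middle organoids and fix them whenever you normally would. About 30 to 60 minutes in 4% paraformaldehyde at room temperature suits this size, though it's best to match the processing of the samples you'll eventually stain. For cryosections, leave them in 30% sucrose overnight and embed five to ten per block at the same level, so that each section is likely to catch both tubules and podocyte clusters. Cut spare slides at 10 µm and keep them sealed at minus 80 °C.

When you test the antibodies, include LTL or podocalyxin as a known positive, along with a secondary-only section. Just check that each new target is expected in organoids at this stage, since some mature transporters are weak or absent and are better tested on adult kidney.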